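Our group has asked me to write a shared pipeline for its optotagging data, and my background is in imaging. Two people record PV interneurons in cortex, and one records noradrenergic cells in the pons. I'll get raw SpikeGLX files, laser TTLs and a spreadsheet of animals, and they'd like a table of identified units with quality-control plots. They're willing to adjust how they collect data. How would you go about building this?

I'd build a small Python package around SpikeInterface, with one workflow and separate settings for each cell type. Start with one hand-checked session from each person as your test set.

- Standardise collection first. Ask for TTLs recorded in SpikeGLX, consistent session IDs, measured light power, and at least 100 pulses at each of several powers, before and after the experiment. Include an opsin-negative control. For the pons, add ten to twenty 1 s pulses, 15 to 20 s apart.
- Preprocess with CatGT, align clocks with TPrime, sort with Kilosort and review in Phy. Like Suite2p ROIs, clusters need curation.
- Measure response probability, latency, jitter and evoked versus spontaneous waveform correlation, and test against baseline with SALT or shuffled pulse times.
- For PV cells, start with latency under about 5 ms and waveform correlation above 0.9.
- Noradrenergic cells often need longer pulses, slower repetition and wider windows. In locus coeruleus, with opsin confined to these cells, tag on matching waveforms and increased firing during long pulses versus the preceding second (paired permutation test, p < 0.01). Timing cutoffs lose weakly expressing cells, and indirect excitation seems unlikely there. That may not hold in every preparation, so have your colleague check that opsin-negative neighbours aren't excited.
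- Export one row and one plot page per unit, showing the raster, peristimulus histogram, waveforms, autocorrelogram and amplitude over time.

The main traps are light artefacts passing as spikes and synchronous evoked spikes being missed, so plot raw traces around the pulses too. Keep every unit's metrics, labelled tagged, ambiguous or untagged, so that criteria can change without re-sorting. If they plan to share data, add NWB export through NeuroConv.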